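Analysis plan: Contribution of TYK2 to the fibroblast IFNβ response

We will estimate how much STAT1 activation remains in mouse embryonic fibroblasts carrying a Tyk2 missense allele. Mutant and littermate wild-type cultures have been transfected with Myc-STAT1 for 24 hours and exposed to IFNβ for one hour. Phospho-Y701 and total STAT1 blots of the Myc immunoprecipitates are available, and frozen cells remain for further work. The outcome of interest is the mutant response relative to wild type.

The conventional analysis compares treated bands across genotypes, which assumes that all the phosphorylation came through the receptor. Transiently overexpressed STAT1, however, can be phosphorylated on Y701 even when IFNAR1 is absent. This signal is retained during immunoprecipitation, pushes fold induction toward one, and could make a substantially impaired mutant appear intact. The effect rests on limited evidence and is absent in some systems for reasons not yet established, so we will assess it directly.

**Primary measurement.** Conclusions will rest on endogenous STAT1 in newly thawed, untransfected cultures. Wild-type, mutant, and Ifnar1-null cells will each be harvested with and without IFNβ.

**Qualification of the tagged assay.** We will test a descending plasmid series in wild-type and null cells, targeting native STAT1 abundance. A dose will qualify only if null cells give minimal signal and wild-type cells respond distinctly. Because reducing expression is not a validated correction, the tagged assay will be dropped if no dose qualifies.

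**Controls and scoring.** All three genotypes will have untreated and treated samples under Myc-STAT1, empty-vector, and untransfected conditions. Tagged and endogenous STAT1 will be scored separately in input lysates, using a larger tag if the bands cannot be resolved. Endogenous phospho-STAT1 in transfected wells will not serve as a normalizer, since it may also be elevated.

**Calculation.** For each lane, R = phospho-Y701 / total STAT1. Fold induction = R(treated) / R(untreated). A valid assay should yield values well above one in wild type and near one in null cells. We will compare genotypes on both induction and R, relying on R where untreated signal is too faint to divide by.

**Residual background.** Signal elicited by empty vector and lost in null cells will be provisionally attributed to secreted interferon. Signal that scales with STAT1 dose and persists in null cells will be provisionally attributed to overexpression. Both may contribute in wild type.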